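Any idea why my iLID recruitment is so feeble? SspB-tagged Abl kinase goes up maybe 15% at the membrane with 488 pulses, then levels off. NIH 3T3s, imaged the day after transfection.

My best bet is too little iLID anchor for the amount of SspB-Abl, since recruitment plateaus once the membrane sites fill. I'd check these in order:

1. The expression ratio may be wrong. If cells with bright anchor and dim Abl recruit best in your existing movies, transfect about 3:1 anchor to Abl, cutting the Abl DNA. Check that the anchor is at the plasma membrane.
2. Abl may already be bound in the dark. A rim before stimulation suggests stray light or excessive affinity. Find cells with 561, rest them in darkness for five minutes, and swap SspB nano for micro if needed.
3. Activation may be incomplete. iLID reverts in tens of seconds, so pulse every 2 to 5 seconds. If doubling the power adds nothing, you have enough light.
4. Abl may be unavailable. Full-length Abl binds F-actin and enters the nucleus, and isoform 1b is myristoylated. Try the kinase domain alone, or move SspB to the other end. If the fusion sits on actin, test whether freeing it with 500 nM latrunculin A for 15 to 20 minutes improves recruitment.

The quickest control is fluorescent SspB without Abl at similar expression. Strong recruitment implicates the fusion, while weak recruitment points to the anchor, light or measurement.

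Because 3T3s are so flat, cytoplasmic signal can mask good recruitment, so measure cytoplasmic depletion or use TIRF. If it remains weak, make a stable line sorted for high anchor expression.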